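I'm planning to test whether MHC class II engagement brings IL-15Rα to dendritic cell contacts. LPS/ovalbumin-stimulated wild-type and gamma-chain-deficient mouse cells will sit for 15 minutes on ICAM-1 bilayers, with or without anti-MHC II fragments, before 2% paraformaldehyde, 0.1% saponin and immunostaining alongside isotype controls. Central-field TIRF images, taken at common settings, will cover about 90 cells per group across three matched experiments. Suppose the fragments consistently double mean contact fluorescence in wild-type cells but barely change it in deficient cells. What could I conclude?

I first wonder whether the staining could be detecting the anti-MHC II fragments themselves. That would need to supply as much signal as the entire baseline, yet it should also appear in the isotype controls and in deficient cells on the same bilayers. With clean controls, I would dismiss it.

Saponin exposes intracellular IL-15Rα too, so I ask whether tighter spreading might simply bring more of it into view. TIRF restricts the signal to roughly the nearest 100 to 200 nm, and a mean intensity doesn't rise just because area does. A doubling would need a large, genotype-specific change in apposition, which seems unlikely with ICAM-1 supporting adhesion throughout. Vesicles just beneath the membrane could still contribute.

Could deficient cells simply lack IL-15Rα or MHC II? It would take a substantial deficit, which I wouldn't expect from gamma-chain loss in LPS-matured cells, and flow cytometry would readily confirm comparable levels.

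I would conclude that MHC II engagement promotes IL-15Rα accumulation at or immediately beneath the contact membrane, and that this response at 15 minutes depends largely on the gamma-chain. The result wouldn't establish direct binding between the chains, surface exposure of all that receptor, or functional IL-15 trans-presentation.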